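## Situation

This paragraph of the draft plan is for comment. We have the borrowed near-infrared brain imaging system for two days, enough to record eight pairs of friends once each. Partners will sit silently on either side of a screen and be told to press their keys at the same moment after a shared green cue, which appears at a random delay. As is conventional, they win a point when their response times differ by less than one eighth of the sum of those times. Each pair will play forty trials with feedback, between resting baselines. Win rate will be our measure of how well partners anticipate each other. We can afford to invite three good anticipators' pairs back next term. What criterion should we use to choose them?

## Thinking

Taking the three highest win rates would work if winning required anticipation, so let's try two people who ignore each other. If each reacts in 300 milliseconds with a standard deviation of 50, their allowed gap is about 75 milliseconds and their difference has a spread of about 71. They win roughly 70 percent of trials. At 500 milliseconds with the same scatter, the window grows to 125 and they win over 90 percent. Scatter usually grows with slowness, which would shrink that advantage, but similar, steady reactors clearly score well without anticipating anyone in this calculation, though results from real pairs differ between labs.

Signaling seems a lesser worry, given the screen and silence, and reacting to a partner's key click would be too slow at ordinary response speeds. The resting baselines can't help, since they contain no presses.

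Could we subtract what each pair would win anyway? Pairing one partner's responses with the other's from different trials preserves their speed and consistency. Those trials should have similar cue delays, because a long wait can make both people readier at once. Any excess of real wins would then reflect trial-by-trial coupling. Yet shared drift could produce some of that, while a pair who had learned a steady common rhythm would show none. Also, forty trials leave a win rate uncertain by about seven percentage points, so ranking eight small excesses risks selecting luck.

What is missing is how the same people perform when they aren't trying to match. That takes only a few minutes and needs no imaging, so it can happen away from the borrowed system. Before giving the cooperation instructions, I would run forty trials with the same cues, in which each person responds at a comfortable pace without feedback.

I am confident that raw win rate cannot identify anticipators, and doubtful that any ranking from one short session will hold. Choose the three pairs whose median gap in milliseconds shrinks most from independent to cooperative play, and invite them only if that gain repeats in a keyboard-only session before next term.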